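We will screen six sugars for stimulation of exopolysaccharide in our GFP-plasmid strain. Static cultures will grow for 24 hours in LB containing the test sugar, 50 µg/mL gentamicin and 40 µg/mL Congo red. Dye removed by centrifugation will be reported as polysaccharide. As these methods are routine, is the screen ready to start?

The proposal converts everything removed into an amount of one substance. Such totals run high when other material joins in, especially where the target is scarce. DNA yield from freshly cleaned Eimeria parasites, for instance, can greatly overstate parasite DNA, probably because host and bacterial DNA lingers.

Here the unwanted share is insoluble dye. Gentamicin can precipitate Congo red, and the assay cannot tell this from binding. Baseline production would be inflated, and a real stimulation could be obscured.

Please revise before starting. A blank containing the antibiotic is insufficient, as cells may affect how much dye drops out. Retain gentamicin in the overnights, transfer the pelleted cells to antibiotic-free LB, and delete it from all assay cultures and controls. Incubate and spin each sugar's dye medium without cells, and proceed if there is neither a red pellet nor fading.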